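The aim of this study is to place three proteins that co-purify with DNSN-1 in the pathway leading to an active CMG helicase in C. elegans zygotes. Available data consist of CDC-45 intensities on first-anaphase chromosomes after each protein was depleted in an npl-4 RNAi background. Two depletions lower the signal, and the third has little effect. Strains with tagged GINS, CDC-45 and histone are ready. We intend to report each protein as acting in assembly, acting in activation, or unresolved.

The primary outcome will be GINS enrichment on condensed chromosomes just after meiosis II. Anaphase intensities will not determine classification, because activation defects can lower them too and would be miscounted as assembly defects.

Each protein will be depleted with NPL-4 left intact. Recordings of the female pronucleus must span meiotic exit through decondensation, and those beginning at migration will be excluded. Failure of either step prolongs condensation in this window, exposing bound GINS. We will extract decondensation time and the ratio of chromosomal to nucleoplasmic GINS, with cutoffs drawn from untreated, cdc-45 RNAi and mcm-10 deletion embryos.

Delayed decondensation without enrichment will be classed as failed assembly, conditional on normal licensing and nuclear GINS. This cannot exclude an additional activation role. Delay with sustained enrichment will be classed as probable failed activation once chromosomal CDC-45 is confirmed. Reduced EdU incorporation will support an initiation defect but cannot distinguish the classes.

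Proteins giving no delay will remain unresolved pending verified depletion and retesting without MCM-10, where losing a partly redundant activator should extend the delay while CMG still accumulates.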